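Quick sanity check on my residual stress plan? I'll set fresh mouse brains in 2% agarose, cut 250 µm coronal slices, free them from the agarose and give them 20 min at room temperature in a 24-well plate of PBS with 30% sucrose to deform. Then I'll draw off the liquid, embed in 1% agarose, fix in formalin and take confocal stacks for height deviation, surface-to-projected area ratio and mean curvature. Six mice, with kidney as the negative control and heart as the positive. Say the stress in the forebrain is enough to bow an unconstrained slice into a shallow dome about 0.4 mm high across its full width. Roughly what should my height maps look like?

The slices need to be nearly unloaded to show their own shape, so the bath matters. Your 30% sucrose has a density of about 1.12 g/mL against roughly 1.04 for fresh brain, so they will float. Is that force enough to compete with the dome? The net lift is roughly 0.2 Pa. Taking a modulus near 1 kPa and a width of 8 mm, that could bend a 250 µm slice by something like a millimetre, more than your whole signal. Once a slice reaches the surface, surface tension will also pull it flat. The bath is strongly hypertonic too, so the tissue will shrink and may pucker within your 20 minutes. Stiffer heart slices could still warp and falsely reassure you.

I'd replace the sucrose with an isotonic medium matched to tissue density, using iodixanol for example, and keep the slices submerged through embedding.

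As written, expect mostly flattened maps with irregular wrinkles or curled edges, from which you couldn't reliably recover the 0.4 mm dome.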